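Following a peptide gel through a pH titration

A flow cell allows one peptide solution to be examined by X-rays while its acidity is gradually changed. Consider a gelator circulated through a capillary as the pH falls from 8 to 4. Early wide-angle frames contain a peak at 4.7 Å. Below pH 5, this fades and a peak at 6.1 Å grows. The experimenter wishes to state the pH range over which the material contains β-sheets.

Set the range by infrared spectroscopy and imaging, and read the X-ray transition as a change in packing. Diffraction depends on the entire lattice, so β-sheet fibrils can lose the 4.7 Å reflection while their strands keep that separation. A replacement peak near 6 Å may represent sheet stacking, although the familiar range is 8–12 Å. Treating the fading peak as a measure of sheet content could therefore exclude conditions in which sheets are abundant.

Repeat the titration in D₂O with trifluoroacetate-free peptide, matching concentration, acidity, counterion and timing. Record amide I spectra on both sides of the transition. A strong, narrow band near 1620 cm⁻¹ supports β-sheets. Check for fibrils by cryo-electron microscopy and small-angle scattering.

Where both band and fibrils persist, report differently packed β-sheets. Where the band vanishes, consider other conformations. With X-ray frames alone, state that β-sheets are not excluded below pH 5. The stacking assignment rests on analogy with few peptide families, and diffraction from aligned samples is needed to test it.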